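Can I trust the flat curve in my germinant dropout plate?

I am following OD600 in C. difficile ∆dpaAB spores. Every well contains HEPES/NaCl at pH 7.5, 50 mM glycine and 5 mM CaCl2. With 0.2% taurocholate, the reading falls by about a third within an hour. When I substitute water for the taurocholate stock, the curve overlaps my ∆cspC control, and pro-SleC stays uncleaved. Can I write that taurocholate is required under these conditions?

Yes, you can. A flat curve becomes ambiguous when the way you removed a signal also took away something else that germination needs. With these spores, the concern is making a minus-calcium well with EGTA. Besides its co-germinant role, calcium appears to be needed at low-micromolar levels, probably as a cofactor, so chelation can make the calcium signal seem indispensable. That question calls for untreated buffer with no added calcium, plus a separate EGTA titration and matched add-back.

Your wells all contain 5 mM CaCl2, and you made the negative simply by omitting the bile salt. Calcium is plentiful on both sides of the comparison, so a chelator series would add nothing.

Go ahead with the standard analysis. Divide each trace by its starting OD600, plot it alongside ∆cspC to show settling, and summarize across independent spore preparations. Losing about a third is what you would expect from full germination of dipicolinate-free spores, and uncleaved pro-SleC backs up your negative. State that taurocholate was required in this mixture over the hour observed.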